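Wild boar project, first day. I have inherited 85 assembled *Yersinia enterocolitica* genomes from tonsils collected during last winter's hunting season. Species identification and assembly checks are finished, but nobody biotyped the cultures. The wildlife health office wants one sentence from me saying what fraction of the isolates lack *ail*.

Ordinarily I would run ABRicate with VFDB at 80% identity and 60% coverage and count the blanks, but that can leave every true *ail* carrier in this species blank. Other virulence genes and a *Y. pseudotuberculosis ail* control could still appear, falsely reassuring me. The likely culprit is a divergent reference, and my database release needs its own check.

I will first screen a known *Y. enterocolitica* carrier identically, discarding the negatives if it fails. Then I will annotate all 85 and verify candidates against same-species *ail*. Meanwhile, my sentence reads, "Carriage remains undetermined."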